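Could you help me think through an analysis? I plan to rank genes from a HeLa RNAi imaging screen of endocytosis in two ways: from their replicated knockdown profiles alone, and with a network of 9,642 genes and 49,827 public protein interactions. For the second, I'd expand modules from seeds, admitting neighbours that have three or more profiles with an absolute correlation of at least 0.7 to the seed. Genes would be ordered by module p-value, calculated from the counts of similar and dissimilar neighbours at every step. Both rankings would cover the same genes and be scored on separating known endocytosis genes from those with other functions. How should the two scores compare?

The comparison turns on what the network adds. Individual RNAi profiles mix the intended phenotype with variable knockdown and substantial off-target effects. Off-target effects are largely unrelated between reagents against interacting genes, whereas true phenotypes are often shared within a complex. Requiring three matching profiles in a neighbour therefore filters noise, and absolute correlation also admits opposing regulators.

Known endocytosis genes may, however, differ from the comparison genes in connectivity. Using the same genes in both rankings would not cancel this, because only one ranking sees the edges. The mean degree is about ten, and hubs have more chances to find matching neighbours. Yet the p-value counts dissimilar neighbours too. At an illustrative background match rate of 5%, three matches among five neighbours have a probability of about 0.001, while three or more among a hundred are unremarkable, at about 0.9. Degree alone thus earns little, although it adds power where real enrichment exists. The comparison genes are also functionally annotated, which narrows the difference in how well studied they are. To explain the whole gain, a large degree imbalance would have to survive both protections, which seems unlikely. Shuffling profiles among genes on the fixed network would measure the remainder.

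A related imbalance arises if endocytosis genes were screened with more reagents, since three matches are easier to obtain from twelve profiles than from four. Nothing stated indicates this, but shuffling among genes with equal profile counts would cover it too.

The network ranking should therefore score higher, mainly because agreement between interacting genes carries real information that isolated profiles lack. The gain is likely to be moderate and concentrated near the top of the list, among members of coherent complexes. Separation will remain far from perfect, since genes with weak knockdown, redundant functions or few recorded partners will still be missed.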